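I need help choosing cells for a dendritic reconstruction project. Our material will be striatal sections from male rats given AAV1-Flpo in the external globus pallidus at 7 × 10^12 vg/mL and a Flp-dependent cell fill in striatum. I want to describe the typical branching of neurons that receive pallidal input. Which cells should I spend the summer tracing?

Cells labeled this way lie almost entirely in matrix, where pallidal boutons concentrate, although both compartments project heavily to the pallidum. Writing them off as a copy of that output would discard useful material.

Because other labs report mixed outcomes, verify your preparation first. Count equal areas of matrix and striosome, and compare with separate rats given an anterograde bouton label or FluoroGold. Selective retrograde entry remains possible whatever you find. If your counts follow the boutons, reconstruct well-filled cells as putative recipients. If they don't, select cells another way.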